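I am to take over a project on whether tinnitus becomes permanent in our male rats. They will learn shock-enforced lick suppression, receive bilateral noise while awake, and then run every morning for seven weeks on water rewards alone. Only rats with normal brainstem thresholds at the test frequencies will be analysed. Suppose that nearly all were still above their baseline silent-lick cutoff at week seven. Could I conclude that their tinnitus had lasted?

My first thought is that deaf rats might confuse sound with silence, but the threshold requirement largely deals with that. What bothers me more is that I would be treating a trained response as a fixed instrument after removing what keeps it in adjustment. An animal that repeatedly breaks a rule and meets no penalty stops obeying it.

My baseline describes rats that can be shocked. By week seven, I would have rats with dozens of sessions of evidence that they cannot be. One whose tinnitus had vanished would still lick in silence, so I would overestimate persistence and miss remissions. Even unexposed rats cross the cutoff once shock stops. I could conclude only that suppression had weakened.

I can see why someone left the shocks out, since they might teach a rat to treat its tinnitus as silence. Some apparent recovery could arise that way, but a sparse schedule still leaves roughly half of rats exposed like ours persistently positive.

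I will therefore keep the final training settings throughout, and include shams treated identically. That means the weakest one-second shock that breaks contact, none in the first two seconds of silence, and at most half of silent licks punished, up to two per preceding band and ten per session. I will call the behaviour lasting only if a band stays above cutoff through weeks five to seven while shams stay below.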